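A chemist heating a sulfur-bearing biaryl with thiolate would naturally assume that only its methyl groups come off. Instead, one sulfur can leave as a new ring closes, giving a product whose NMR pattern resembles the expected one.

Another, linking amino esters with hot base, would expect their handedness to survive. It can scramble, probably through reversible proton removal, giving isomers of equal mass. In each, the conditions reach beyond their intended target.

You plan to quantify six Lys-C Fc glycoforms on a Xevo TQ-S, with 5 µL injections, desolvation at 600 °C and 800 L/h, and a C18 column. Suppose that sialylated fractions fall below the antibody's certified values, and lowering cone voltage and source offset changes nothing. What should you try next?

Energy is again being applied to molecules with vulnerable bonds, where it can create close relatives.

| Treatment | Purpose | Extra product |
|---|---|---|
| Hot thiolate | Demethylation | Closed ring |
| Hot base | Coupling | Isomer |
| Heated spray, probably | Ionization | Smaller glycoform |

Sugar loss would explain the shortfall, and dismissing it now would leave sialylation understated. It is a particular fact about this instrument that fragmentation can ignore cone and offset while responding to desolvation temperature, gas flow and, more modestly, capillary voltage.

Vary these three factorially around 400 °C, 400 L/h and 3 kV. Using a pure sialylated standard, measure intact area P and desialylated area D, and minimize D/(D + P) while retaining enough signal.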